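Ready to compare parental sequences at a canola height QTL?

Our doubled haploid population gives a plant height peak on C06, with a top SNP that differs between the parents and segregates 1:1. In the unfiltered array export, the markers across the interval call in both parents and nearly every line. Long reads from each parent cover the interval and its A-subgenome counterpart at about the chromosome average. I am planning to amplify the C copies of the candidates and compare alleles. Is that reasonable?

Accepted answer: Going straight from a clean SNP to copy-specific primers is standard, and its weakness in canola is that the SNP alone doesn't prove both parents have the segment. Where A sequence has replaced C, a probe may read the homoeologue and still segregate perfectly. You would then expect neighbouring probes to fail together in one parent and half the lines, with relative depth near zero over C and two over A.

Your data already exclude that. The neighbours call before any filtering, and both copies have ordinary depth in both parents. You need no further presence test or junction search, so go ahead.

Use your long reads to choose primer sites that distinguish C from A but match both parents. Amplify and sequence the candidates, including their promoters, and look for coding, splicing and regulatory differences. Measure C-copy expression in elongating stems, and type promising variants in lines with crossovers near the peak. Your strongest candidate will still need a functional test, because nearby variants will also track height.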